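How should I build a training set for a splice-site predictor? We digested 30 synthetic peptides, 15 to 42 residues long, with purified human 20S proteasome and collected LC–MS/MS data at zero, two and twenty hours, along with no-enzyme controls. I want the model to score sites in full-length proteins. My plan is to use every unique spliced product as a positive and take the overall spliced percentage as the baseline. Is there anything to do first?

Your products come from fragments that are either released or joined to another fragment. A fragment holding an original substrate end takes one cut, while an internal fragment takes two, so end fragments are more plentiful and probably feed splicing preferentially. Longer substrates add interior without adding ends, and their spliced share tends to fall despite the extra possible pairings. Pooling would inflate your baseline and teach the model where your synthetic peptides happen to stop.

1. Use the two-hour data to limit product re-entry, and remove anything found without enzyme.
2. Search the undigested material for faulty precursors, especially deletions, and exclude products sharing their junctions. Once cut, these impurities can look spliced, and the cut pieces are absent from no-enzyme controls. Confirm key products with independently synthesized substrate.
3. Call a product terminal if it contains the substrate's first or last residue, in either splice partner. Call the rest internal, and flag ambiguous mappings.
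4. Calculate the spliced fractions T for terminal products and I for internal products. The overall share is wT + (1 − w)I, where w is the terminal fraction of all unique products.
5. To forecast another length, get w from a pilot digest. Without your own values, start from T = 0.5 and I = 0.13.
6. Train on internal products, with I as your approximate protein baseline. Expect to lose around two thirds or more of your spliced identifications, so make any new substrates long.
7. Plot w, T and I against length. You should see w fall while T and I hold fairly steady. If they drift, use length-specific values. Resample whole substrates for uncertainty.

The mechanism is inferred and the starting values rest on limited evidence, especially beyond 35 residues, so prefer your own estimates. Your baseline will describe sequence diversity, and cannot be read as molar yield or HLA presentation.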